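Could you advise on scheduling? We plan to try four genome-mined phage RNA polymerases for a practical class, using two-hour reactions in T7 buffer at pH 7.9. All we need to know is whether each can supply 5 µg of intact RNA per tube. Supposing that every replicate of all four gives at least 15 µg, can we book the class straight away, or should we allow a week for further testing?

You are putting assorted enzymes through one standard recipe, which tends to shortchange those whose preferences lie furthest from it. In neuroscience, even a shared rule for choosing time points can decide whether recorded or simulated cells show the clearer pattern. Your version is that some mined polymerases peak near pH 6.5, so T7 buffer can understate their output severalfold and scramble their order.

That may well happen in your tubes, but it matters only if you rank the enzymes or reject one. You are asking whether they pass a threshold, and all would already have passed threefold. Learning that one could do better elsewhere cannot undo that. Book the class, and give the students the same buffer, template and incubation that you tested.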